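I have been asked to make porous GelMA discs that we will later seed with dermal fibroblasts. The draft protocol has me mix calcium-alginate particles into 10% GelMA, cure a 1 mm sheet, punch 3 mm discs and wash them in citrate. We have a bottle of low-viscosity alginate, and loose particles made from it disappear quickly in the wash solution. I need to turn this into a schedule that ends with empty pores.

Watching loose particles vanish tells me only that citrate takes away their calcium. Inside a disc, the released chains still have to cross the GelMA network. Even low-viscosity alginate can be around 170 kDa, and chains that long can stay trapped through two days of washing.

My schedule therefore starts with shortening them to about 16 kDa. I will stir a 20 mg/mL aqueous solution, covered, at 80 °C for three days, dialyze against water at a 3.5 kDa cutoff and freeze-dry. Drying 20 g takes 8–10 days, so I will make less.

Particles made from this material go into the GelMA. After curing, the discs get 48 hours at 37 °C in 55 mM sodium citrate in PBS, followed by rinsing. The fibroblasts come afterwards.

Results differ between labs, so I will first make pilot discs with fluorescein-labeled alginate, both heated and unheated. I will image their centers before and after washing. If the heated version still glows, I will extend the wash and check its chain length by gel permeation chromatography.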